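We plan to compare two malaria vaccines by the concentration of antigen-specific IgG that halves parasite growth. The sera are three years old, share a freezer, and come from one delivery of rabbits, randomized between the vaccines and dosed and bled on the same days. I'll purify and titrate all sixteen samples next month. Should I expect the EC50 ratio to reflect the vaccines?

Best answer: Old sera in a vaccine comparison raise the question of what else separates the groups. When each treatment comes from its own batch, any batch difference joins the treatment effect without appearing in the error bars. In rabbits, potency per microgram can shift two- to threefold between cohorts on an identical vaccine, and assaying the sera side by side leaves that shift intact.

But this takes two cohorts, and you have one. Your rabbits were randomized and immunized together, so each group is already the other's concurrent comparator.

So yes, expect a fair estimate, within ordinary sampling error, and go ahead with the stored sera. Quantify specific IgG together, balance the groups across plates, fit one EC50 per rabbit, and report the geometric mean ratio with its confidence interval.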